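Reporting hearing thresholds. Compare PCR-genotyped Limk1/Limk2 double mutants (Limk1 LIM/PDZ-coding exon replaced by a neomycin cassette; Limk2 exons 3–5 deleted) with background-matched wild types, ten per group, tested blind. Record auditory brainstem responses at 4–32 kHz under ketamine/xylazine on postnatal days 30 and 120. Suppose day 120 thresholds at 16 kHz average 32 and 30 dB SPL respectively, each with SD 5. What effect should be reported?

I get a difference of 2 dB, with a standard error of 5 times the square root of 2/10, or about 2.2 dB. Before interpreting that, I want to know what else separates the groups. Sound calibration, anaesthesia and threshold reading are shared, so their offsets should largely cancel.

Age-related hearing loss might not cancel. Some common backgrounds lose hearing early, which could hide a mutant deficit, and DNA flanking the targeted genes can differ despite background matching. However, masking would require substantially impaired controls or a protective variant of just the right size. Wild types at 30 dB SPL still hear well at 16 kHz and leave ample room to detect a loss, so I don't think this changes the reading.

I also wonder about the alleles. PCR confirms the altered DNA, but removing particular exons does not prove that every kinase-containing product is absent, and a retained neomycin cassette can affect nearby genes. Residual protein would matter if I claimed that LIM kinases are dispensable for hearing, and cassette effects would matter mainly if I had a deficit to explain. Neither undermines a threshold comparison reported for these particular mutants.

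I would report no detectable difference at 16 kHz on day 120: mutant thresholds were 2 dB higher, with a 95% confidence interval of about −2.7 to +6.7 dB (t = 0.89, 18 degrees of freedom, p ≈ 0.38). That argues against a loss of 10 dB or more at this frequency and age, while leaving a shift of a few decibels possible.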